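A hasty reader, comparing the two faces of a mouse ear repeatedly exposed to ultraviolet light on one side, would credit the whole difference to tanning. Yet deep pigment also declines on the shaded face, for reasons unknown, so the comparison overstates the gain.

Bat ecologists can err in the other direction. They score torpor against skin temperature just before evening flight, but at cool sites the skin may be cold even then, and torpor goes uncounted. In both cases, the benchmark has shifted with the conditions under study.

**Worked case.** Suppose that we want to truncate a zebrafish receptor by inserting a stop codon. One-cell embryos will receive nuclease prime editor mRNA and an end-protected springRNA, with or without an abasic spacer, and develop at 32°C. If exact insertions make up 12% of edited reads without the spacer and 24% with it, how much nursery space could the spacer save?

These percentages also rest on a benchmark that the treatment can lower, creating a contrast by itself. Exact reads correspond to the exposed face, and edited reads to the shaded face or the departing bat. By suppressing products that contain copied scaffold, the spacer reduces the edited pool. Three exact reads per hundred would score 12% if 25 were edited, and 24% if half as many were. Giving up tanks on that basis would sacrifice founders.

The ear requires separate, unirradiated animals, but here a sound reference is already in the data: all reads. On that measure, the spacer brings no detectable gain in zebrafish embryos, although it helps in cultured human cells. Budget for no saving. For several times more exact insertions, use a pegRNA with a homology arm of about 13 nt. Sequence about ten embryos separately, allot tanks by exact reads over all reads, and measure germline transmission in the resulting adults.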